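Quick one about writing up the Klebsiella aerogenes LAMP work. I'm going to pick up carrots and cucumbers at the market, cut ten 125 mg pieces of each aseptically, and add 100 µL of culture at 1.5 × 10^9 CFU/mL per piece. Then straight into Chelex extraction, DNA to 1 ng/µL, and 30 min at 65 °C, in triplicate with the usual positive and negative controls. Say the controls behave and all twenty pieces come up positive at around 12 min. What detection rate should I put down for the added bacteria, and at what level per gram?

I'll work out the dose first. Each piece gets 0.1 mL at 1.5 × 10^9 CFU/mL, or 1.5 × 10^8 CFU. Dividing by 0.125 g gives 1.2 × 10^9 CFU/g.

Market vegetables can carry K. aerogenes, so could I be crediting the spike with a native signal? At roughly 6 fg per genome, the spike supplies about a microgram of DNA, a substantial share of the total even alongside plant DNA. After dilution to 1 ng/µL, that is roughly 10^4 to 10^5 genomes per microlitre. Even a generous native load of 10^4 to 10^5 CFU/g would contribute only around ten copies per microlitre or fewer, which should amplify late or erratically. It would not plausibly give twenty uniform positives at 12 minutes. Unspiked pieces would be needed to call the produce negative beforehand, or to test low inocula, but background doesn't threaten this reading.

Then I wonder whether Chelex suits vegetables. It is a crude preparation that relies on easily lysed cells and a modest inhibitor load, and it leaves plant polysaccharides and phenolics behind in the extract. Here, though, the target is a freshly added Gram-negative culture that lyses readily, and the extract is diluted. Inhibition would also cause delays or failures, so prompt positives throughout would show that it wasn't enough to matter.

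I would put down 100% detection, 20 of 20 pieces (10 of 10 for each vegetable), at a nominal 1.2 × 10^9 CFU/g, with positives at about 12 minutes. The triplicates are technical repeats, so the denominator stays at twenty. I would describe it as a high-level spike extracted immediately, which does not establish a detection limit or performance at natural contamination levels.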